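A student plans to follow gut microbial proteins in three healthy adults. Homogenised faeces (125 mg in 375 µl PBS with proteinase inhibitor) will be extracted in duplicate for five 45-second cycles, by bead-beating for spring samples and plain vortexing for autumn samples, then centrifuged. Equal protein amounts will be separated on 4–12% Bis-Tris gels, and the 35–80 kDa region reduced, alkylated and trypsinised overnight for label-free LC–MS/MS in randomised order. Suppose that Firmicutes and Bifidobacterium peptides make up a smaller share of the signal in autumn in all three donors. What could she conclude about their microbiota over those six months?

She could not conclude that the microbiota changed, because the switch in extraction method would be expected to produce this pattern even in a stable community.

Most Firmicutes and all bifidobacteria have thick Gram-positive walls. Bead-beating breaks these open, whereas vortexing in PBS leaves many intact, to be discarded with the pellet. Gram-negative organisms such as Bacteroides release protein more readily, so their share of the autumn extract will rise, along with that of soluble host proteins.

Ordinary variation in gel cutting, digestion and mass spectrometry mostly adds scatter, which duplicates and randomised runs help her handle. The lysis difference, however, could be severalfold, pushes in exactly the observed direction and coincides completely with season. All three donors share it, so their agreement is no reassurance. Loading equal protein cannot restore proteins that were never extracted.

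She should bead-beat both seasons' samples identically, ideally storing faecal aliquots at −80 °C and processing them together. A decline that persisted would then support a real fall in these groups' share of the measured protein in these three people.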